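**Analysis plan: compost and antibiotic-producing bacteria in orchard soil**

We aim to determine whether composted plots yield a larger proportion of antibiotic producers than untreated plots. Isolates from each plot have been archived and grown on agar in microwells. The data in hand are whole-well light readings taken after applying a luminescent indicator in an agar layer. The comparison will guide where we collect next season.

**Classification.** We will repeat the assay with the indicator in broth before comparing plots. Agar can leave a luminous border of survivors around producers whose compounds diffuse poorly. If those producers are commoner under one treatment, missing them could create or erase a difference, and existing totals cannot identify the affected wells.

Seven-day cultures will receive 100 µL of indicator at 5 × 10^5 CFU/mL in nutrient broth. Triplicate plates, kept humid at 30°C, will be measured at 24 and 48 hours. A positive well must fall to the indicator-free blank mean plus four blank standard deviations, or lower. Counting partial decreases would confuse competition with production.

**Quality control.** Because validation of this assay is limited, each run must correctly classify known nonproducers and a hydrophobic-antibiotic producer. Positives will undergo independent testing by inhibition zones, followed by extracts in broth where zones are absent.

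**Comparison.** We will divide confirmed producers by isolates tested in each plot and compare treatments using plots as replicates. Conclusions will cover only strong activity against this indicator, without ranking potency.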